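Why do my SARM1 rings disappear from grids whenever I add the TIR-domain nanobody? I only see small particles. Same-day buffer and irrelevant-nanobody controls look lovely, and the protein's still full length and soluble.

Most likely the nanobody really is changing the structure of SARM1. Your controls argue against bad grids, buffer or proteolysis. In the autoinhibited octamer, the TIR domains dock against the ARM domains and help hold the outer ring in order. A nanobody that competes for that contact could release both, leaving only the much smaller SAM ring clearly visible. Your small particles may therefore still be octamers.

The next possibility is true dissociation. The SAM ring is normally stable, but a binder can sometimes take an oligomer apart from outside its oligomerisation domain, so a TIR epitope doesn't rule this out. Less likely, the complex survives in solution but breaks up at the air-water interface or on the carbon.

The quickest way to distinguish these is mass photometry or SEC-MALS on SARM1 alone, with your nanobody and with the irrelevant one. Expect roughly 600 to 650 kDa for the octamer, depending on construct, plus about 15 kDa per bound nanobody. An octamer mass means unravelling or grid damage, whereas smaller species mean dissociation. On SEC, collect through to the free nanobody peak, since dissociated SARM1 would elute later despite the bound nanobody. Also run 2D classification on the small particles with a tighter mask, looking for an eightfold ring around 10 nm across.

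Then measure NADase activity with and without nanobody, using NMN as the positive control. A rise would strongly support TIR release. No rise is inconclusive, since the nanobody could also block the active site or the TIR assembly needed for catalysis.

For the next grids, try 0.25, 0.5, 1 and 2 nanobodies per subunit, using negative stain to screen. Preincubating with 1 to 2 mM NAD+ favours the closed state, but freeze promptly because activated enzyme will consume it. If rings survive in stain and vanish only in ice, try a thin carbon or graphene oxide support.

If you need intact rings, crosslink first with about 0.05% glutaraldehyde for 10 minutes on ice, quench, then add nanobody, accepting that its epitope may be hidden. Another nanobody, even against TIR, may leave the rings intact, so screen any others you have. If you mainly want the binding site, work with the isolated TIR domain.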